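Two bands on a PCR gel normally identify a *Listeria* isolate as serotype 1/2b. Some strains of other serotypes have gained or lost marker genes and give the same bands, so 1/2b is overcounted, however often the PCR is repeated.

In cold-exposed mouse brown fat, the macrophage marker F4/80 also labels dendritic cells. These probably supply most of the division seen among labelled cells, exaggerating macrophage proliferation. Both markers admit members that their names leave out.

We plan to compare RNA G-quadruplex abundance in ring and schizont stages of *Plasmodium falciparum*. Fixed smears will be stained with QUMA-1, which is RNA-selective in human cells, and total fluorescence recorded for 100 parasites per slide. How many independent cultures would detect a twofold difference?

Replication assumes that the label means the same thing in a new setting, where untested sources may be adding to the total.

| Label | Credited to | Also reports |
|---|---|---|
| Band pattern | Serotype 1/2b | Other serotypes |
| F4/80 | Macrophages | Dendritic cells |
| QUMA-1 | Parasite RNA | Parasite DNA |

The last row comes from observation, though only qualitative: much parasite staining is nuclear and DNase-sensitive, and only some is RNase-sensitive. Schizonts contain more DNA than rings, so extra cultures could simply confirm a misleading difference.

Whole-parasite intensity overstates RNA, so postpone the replicate calculation. For each stage, first treat fixed, permeabilised slides for one hour at 37°C with DNase (about 0.12 U/µl), RNases A and T1, or buffer. Stain with 1 µM QUMA-1 and DAPI, confirming DNA digestion by loss of DAPI. Then choose the number of cultures from the variability of the RNase-sensitive, DNase-resistant signal.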